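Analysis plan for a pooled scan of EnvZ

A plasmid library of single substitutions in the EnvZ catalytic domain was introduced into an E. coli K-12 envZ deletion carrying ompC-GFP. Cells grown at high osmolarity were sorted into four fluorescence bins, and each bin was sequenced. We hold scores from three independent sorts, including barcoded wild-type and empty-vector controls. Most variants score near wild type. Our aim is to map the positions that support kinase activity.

Interpretation of scores. Sorting measures promoter output, which can remain maximal after a kinase loses much of its activity. Deeper sequencing, further sorts and abundance measurements cannot recover a difference that never reaches GFP. Variants with wild-type scores will therefore be labeled "sufficient for reporter control; kinase contribution undetermined" until assayed directly.

Selection. We will purify variants at the positions for which we intend to make catalytic claims, giving priority to those with normal scores. Low-scoring variants chosen for follow-up will be immunoblotted for abundance. Each batch will include wild type and a control with the phosphoaccepting histidine replaced by alanine. EnvZ lacks a receiver domain, so no aspartate substitution is required.

Measurement. A wild-type time course will define the linear period of autophosphorylation, since late sampling can also obscure defects. Equal amounts of protein will be incubated with [γ-32P]ATP, sampled within that period and separated by SDS-PAGE. Autoradiography will quantify label, and Coomassie staining will quantify protein. Each assay will be performed at least three times.

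Calculation. We will regress background-subtracted label per protein on time and divide each variant's slope by that of wild type. The provisional, arbitrary cutoff is 0.5, to be lowered if it falls within the variation among wild-type preparations.

Classification.

| Sort score | Autophosphorylation | Assignment |
|---|---|---|
| Normal | Reduced | Important, masked in cells |
| Normal | Normal | Unimportant under these conditions |
| Low, protein present | Reduced or absent | Important |
| Low | Normal | Pending phosphotransfer, phosphatase and localization tests |

Variants whose confidence intervals overlap the cutoff will remain unresolved.

Checks and limits. Weak proteins will be screened for aggregation by size-exclusion chromatography. A fluorescent variant with no detectable labeling will prompt fresh purification and a sensitivity check. Because the purified set is handpicked, its share of masked defects will not be extrapolated to the library.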